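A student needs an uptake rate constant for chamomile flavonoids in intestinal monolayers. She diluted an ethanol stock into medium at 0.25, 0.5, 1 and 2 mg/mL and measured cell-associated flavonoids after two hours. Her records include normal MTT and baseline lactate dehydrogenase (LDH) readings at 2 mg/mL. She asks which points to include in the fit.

Her only tolerance data come from the dose likeliest to precipitate. Damage depends on available material. If precipitation removes harmful constituents, exposure could fall as dose rises, although this mechanism is unproven. Her lower points could therefore come from leaking cells, even with normal early MTT.

It follows that she needs two-hour LDH across twofold dilutions from 2 to 0.03 mg/mL, with ethanol matched. She should calculate 100 × (treated − vehicle) / (full lysis − vehicle) and fit only doses below the first exceeding 10%. Comparing cell-free absorbance before and after centrifugation tests for precipitation.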